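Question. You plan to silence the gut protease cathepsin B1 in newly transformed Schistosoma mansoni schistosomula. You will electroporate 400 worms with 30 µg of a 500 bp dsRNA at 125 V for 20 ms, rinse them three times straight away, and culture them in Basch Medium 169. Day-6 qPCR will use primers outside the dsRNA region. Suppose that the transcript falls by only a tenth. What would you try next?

Model answer. Leftover template DNA can mask knockdown, but these primers cannot amplify it.

The plan does, however, trust one brief treatment to deliver the whole dose. When a reagent is normally left behind after such a treatment, slow uptake may produce the effect for which the treatment gets credit. Removing the reagent then removes most of the effect.

Here the rinses end the worms' contact with dsRNA, so a sound construct could be discarded as useless. At this stage, long dsRNA can silence mainly through continued soaking, probably because the gut starts ingesting it almost immediately. Pulsing and washing gives only 0–15% knockdown of gut transcripts and about 50% of tegument transcripts, whereas soaking alone gives about 75% or more for both.

I would keep the construct, omit the pulse, and hold 400 worms for six days in 1 ml of Basch Medium 169 with 5% serum and 30 µg/ml dsRNA. Because laboratories report mixed results, I would run the original procedure alongside, giving each an irrelevant-dsRNA control. If delivery was the problem, the soaked worms should lose much more transcript.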